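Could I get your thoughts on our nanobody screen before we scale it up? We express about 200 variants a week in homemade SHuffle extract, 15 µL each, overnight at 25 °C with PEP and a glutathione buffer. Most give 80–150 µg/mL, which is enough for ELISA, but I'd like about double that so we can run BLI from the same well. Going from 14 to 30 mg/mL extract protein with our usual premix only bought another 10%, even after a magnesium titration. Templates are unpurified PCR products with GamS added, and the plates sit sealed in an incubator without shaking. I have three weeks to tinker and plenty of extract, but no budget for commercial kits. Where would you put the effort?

I'd put the effort into the energy mix. Doubling the extract for so little gain suggests that substrates are limiting, and PEP burns out early while releasing inhibitory phosphate.

First, though, try BLI on what you have. Your nanobodies are roughly 5 to 10 µM, so 5 µL diluted to 100 µL gives 4 to 7.5 µg/mL, usually enough to load tag-capture sensors. Use a no-template reaction as the reference.

For more yield, return to 14 mg/mL extract and test three representative variants:

1. In week one, take a time course and add 15 to 20 mM PEP, 1 mM amino acids or both at one hour, with a few mM extra magnesium alongside the PEP. A boost confirms depletion. Then try 30 mM 3-PGA with 10 to 15 mg/mL maltodextrin to avoid feeding, retitrating magnesium.
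2. In week two, compare shaken and static plates, since oxygen helps energy regeneration. Also compare your PCR product with purified product and plasmid. If either wins, dilute out PCR carryover or add more GamS and longer flanks, respectively. With your chosen energy source, try 1, 1.5 and 2 times your usual NTPs at both 14 and 30 mg/mL, retuning magnesium because NTPs bind it. Concentrated extract tends to need more NTPs, while the same increase can inhibit dilute extract. This mainly recovers lost activity, so don't count on it for a doubling.
3. In week three, combine the winners on a full plate. If much of the product is insoluble, try 20 °C or added DsbC.

Judge by binding as well as yield. If nothing doubles it, simply run 30 µL in wider wells.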